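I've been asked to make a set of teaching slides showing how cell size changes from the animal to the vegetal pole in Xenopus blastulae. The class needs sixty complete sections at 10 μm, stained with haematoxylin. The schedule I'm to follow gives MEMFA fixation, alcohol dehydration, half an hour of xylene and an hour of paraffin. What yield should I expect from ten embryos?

On geometry alone I'd have plenty. But I notice that one short bath has to serve a specimen that is much more densely filled at one end. In any uneven material, the slowest part sets the time needed for exchange, and stopping early leaves that part unprepared for the next treatment.

For me that would be the vegetal half. Its yolk probably releases alcohol slowly and so takes up too little wax, though that is conjecture. I can't put a number on the yield, but I could get many slides with small animal cells above a hole, which would show the students only half the gradient.

My instinct would be to blame crumbling on too much xylene. Yet the practical report for these embryos is that much longer clearing helps. I'll use 70% ethanol for 24 hours, absolute ethanol for one and isopropanol for one, then pure xylene overnight for 12–16 hours. Wax stays at one hour, at 65°C. I'll cut two spares and count the complete sections before promising sixty slides.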